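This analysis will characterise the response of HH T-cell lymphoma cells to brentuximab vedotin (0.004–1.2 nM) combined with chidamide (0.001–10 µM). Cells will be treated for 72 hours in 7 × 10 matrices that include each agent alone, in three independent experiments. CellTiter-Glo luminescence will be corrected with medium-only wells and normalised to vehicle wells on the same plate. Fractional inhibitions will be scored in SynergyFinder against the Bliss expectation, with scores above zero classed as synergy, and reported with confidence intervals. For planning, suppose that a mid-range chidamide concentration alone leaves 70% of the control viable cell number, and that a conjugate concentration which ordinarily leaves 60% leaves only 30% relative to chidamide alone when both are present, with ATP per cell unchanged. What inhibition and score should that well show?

The well should show 79% inhibition and a Bliss score of about +21 percentage points, which will be classed as synergy.

Chidamide alone leaves 0.70 of the control cell number. In its presence, the conjugate leaves 0.30 of that remainder, so the combination leaves 0.70 × 0.30 = 0.21 of the vehicle control. Inhibition is therefore 1 − 0.21 = 0.79. The 30% figure is relative to chidamide alone and must be converted in this way because every well is normalised to vehicle.

Bliss independence predicts that each agent leaves its usual surviving fraction regardless of the other. Expected survival is thus 0.70 × 0.60 = 0.42, or 58% inhibition. The score is observed minus expected inhibition, 79 − 58 = +21, equivalent to 0.21 on a fractional scale. In biological terms, the combination leaves half as many viable cells as independent action would predict.

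CellTiter-Glo measures ATP, so a treatment that altered cell size or metabolism could make luminescence diverge from cell number. Here ATP per cell is taken to be unchanged, and medium-only wells remove the background, so the corrected signal should be 21% of vehicle. That is comfortably measurable, and neither single agent is near complete inhibition, leaving ample room to see an excess effect.

The score will be reported with its confidence interval across the three independent experiments. An excess of 21 points is large relative to the several points of scatter typical of a well-run assay, although the actual interval will depend on how closely the replicates agree. This value applies to the one dose pair. The matrix-wide mean will probably be smaller, because it includes nearly inactive and nearly saturating doses, and it will be presented alongside the score map showing where the synergy lies.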